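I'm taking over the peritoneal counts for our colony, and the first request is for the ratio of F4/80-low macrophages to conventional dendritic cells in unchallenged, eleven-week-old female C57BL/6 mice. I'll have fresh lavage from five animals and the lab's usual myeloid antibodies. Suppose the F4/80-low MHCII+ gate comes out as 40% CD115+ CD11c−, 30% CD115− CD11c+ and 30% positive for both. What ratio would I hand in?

Calling everything with CD115 a macrophage gives me 70 to 30, while calling everything with CD11c a dendritic cell gives 40 to 60. The answer flips, and neither shortcut is safe, because the double-positive cells are a blend of monocyte-derived macrophages and probable dendritic cells. Reaching for CD64 would get me no further.

What I need is RELMα, which identifies the monocyte-derived cells within that blend. I'll do the surface stain, fix and permeabilize, and then stain for it, drawing the line from a fluorescence-minus-one control. I'll read it only in the CD115+ CD11c+ part of my live F4/80-low MHCII+ gate, with T cells, B cells, neutrophils and eosinophils already removed.

If half of those cells were positive, I'd have 55% macrophages, 30% dendritic cells and 15% probable dendritic cells. That last group could include monocyte-derived cells in which RELMα hasn't appeared yet, but macrophages would be the majority with or without it. In that event I'll hand in 55 to 30, with the remaining 15% stated separately beside it.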